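How much can a sample endure and still be read? Alkali pulls DNA strands apart, which ought to defeat sequencing preparations that need them paired. Nevertheless, some alkaline extracts of tuberculosis bacteria sequence well once cleaned up, and no one knows quite how.

The same bacteria can be labelled with two dyes that distinguish living cells from damaged ones, then fixed in formaldehyde. Both labels remain readable, also without an established explanation. Each treatment destroys less information than its reputation suggests.

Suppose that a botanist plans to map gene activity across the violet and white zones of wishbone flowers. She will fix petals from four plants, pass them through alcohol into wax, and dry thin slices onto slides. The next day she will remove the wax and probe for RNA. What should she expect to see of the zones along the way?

Again, something we want to observe must pass through hostile chemistry, and predicting a blank overlooks how little needs to remain. With pigment in place of DNA or dye, and alcohol as the threat, she might never look while there is still something to see.

In snapdragons, magenta and yellow patterns can last all the way into wax, fading only during its removal and the probing procedure. She should expect to lose her zones eventually, but suspect that they reach the slide. One unstained trial slice will tell. If its pattern is crisp, she should photograph every slice while still waxed, then again after probing, and superimpose the pictures by their veins.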